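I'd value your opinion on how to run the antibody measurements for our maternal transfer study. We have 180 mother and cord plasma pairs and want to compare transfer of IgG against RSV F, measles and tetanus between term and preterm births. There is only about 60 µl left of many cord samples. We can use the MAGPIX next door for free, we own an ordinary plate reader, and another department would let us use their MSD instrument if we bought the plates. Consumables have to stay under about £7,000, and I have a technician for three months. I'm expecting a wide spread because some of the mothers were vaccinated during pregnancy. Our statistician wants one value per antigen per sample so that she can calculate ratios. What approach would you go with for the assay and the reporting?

I'd run a three-antigen bead assay on the MAGPIX and report concentrations against a reference curve. It needs under 10 µl per sample, copes with a wide spread, and should fit your budget, though get antigen quotes first.

Couple stabilised prefusion F, tetanus toxoid and measles antigen to separate MagPlex regions, starting around 5 µg per million beads, and add a BSA control bead. Measles is the awkward one, so titrate a whole-virus preparation and check it against a commercial ELISA on 30 maternal samples. Couple one batch for the whole study, about four million beads per region. Use 1,500 per region per well, an hour with diluted plasma, and 30 minutes with anti-human IgG-PE at about 2 µg/ml.

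Spend the first month on setup, including titrating a dozen pairs with some vaccinated mothers among them. Overlay their raw curves and check that dilution-corrected results agree, since plasmas can plateau at different heights on beads, which would distort both interpolated values and EC50s. I'd expect two dilutions, around 1:500 and 1:10,000, to cover most samples. In duplicate, that's about 22 plates, leaving the third month for repeats. Each plate needs blanks, high and low controls, and an eight-point threefold curve of pooled plasma. Keep each mother and cord on the same plate so that plate effects largely cancel, and mix term and preterm pairs throughout.

Fit the standard with a five-parameter logistic, interpolate, correct for dilution and take the geometric mean of in-range results. Rerun anything above range, and flag anything below. Calibrate the pool against WHO standards for tetanus and measles if you want IU/ml, although arbitrary units are fine for ratios. Avoid raw MFI ratios, because signal can rank samples well without being proportional to concentration. Your statistician can then analyse log cord-to-mother ratios, allowing for maternal level and vaccination timing.

If measles won't behave on beads, or any antigen's dilutions keep disagreeing, use an ELISA kit for that antigen alone, typically needing 5 to 10 µl. I'd choose MSD only if bead setup stalls and a quote fits, since its wider range saves dilutions but the plates could swallow your budget.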